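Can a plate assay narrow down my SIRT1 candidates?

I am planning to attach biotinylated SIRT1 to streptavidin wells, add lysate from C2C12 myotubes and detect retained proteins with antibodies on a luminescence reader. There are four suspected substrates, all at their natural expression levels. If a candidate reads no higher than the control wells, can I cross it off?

The usual approach is to load ordinary lysate and call background readings negative, but an immobilized sirtuin can miss a real endogenous partner that way. SIRT7 beads retain little Osterix from MC3T3-E1 cells unless those cells receive nicotinamide before harvest. A transfected positive control can hide the problem, since Osterix overexpressed in HEK293T cells binds strongly without it.

For SIRT1 and myotubes, a gain from pretreatment isn't established, so test it on your first plate:

1. Treat a few living cultures with nicotinamide and matched ones with vehicle. The primary osteoblast condition of 10 mM for 24 hours is somewhere to start and adjust from.
2. Load equal total protein into SIRT1 wells and tag-only control wells.
3. Measure each candidate in each starting lysate.
4. Subtract the control reading from the SIRT1 reading and divide by the corresponding input.

If this ratio rises with treatment, ordinary lysate is under-reporting binding. Whether the protein is a substrate needs a separate test. Keep all four candidates until you have compared both lysates.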